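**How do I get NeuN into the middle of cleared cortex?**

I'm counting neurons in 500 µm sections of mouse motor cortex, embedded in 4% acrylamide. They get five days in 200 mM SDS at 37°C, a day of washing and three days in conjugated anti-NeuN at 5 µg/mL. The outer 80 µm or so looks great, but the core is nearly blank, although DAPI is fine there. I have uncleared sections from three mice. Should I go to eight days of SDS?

Try two days instead. With that recipe, NeuN typically improves from the first day to the second and is losing depth by the third. The likely reason is epitope damage, which can leave both the rim and DAPI looking healthy. Your five days is already more than double the likely optimum, however good the transparency.

Reports from other labs are mixed, so verify this on your leftovers. Give sections from each mouse one, two or three days of SDS. Wash as before, but cut the antibody step to 18–24 hours so that differences in reach stand out. Collect full stacks without touching the settings.

In every plane, segment the NeuN-positive cells and compute the mean inside the mask minus the mean outside. Plot that against depth and read off where it falls to half its peak. You want that point deep and the signal strong, because depleted epitopes let antibody travel farther while staining poorly.

Finally, repeat your three-day stain with the winning condition and inspect the core. Profile any additional antibody separately.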